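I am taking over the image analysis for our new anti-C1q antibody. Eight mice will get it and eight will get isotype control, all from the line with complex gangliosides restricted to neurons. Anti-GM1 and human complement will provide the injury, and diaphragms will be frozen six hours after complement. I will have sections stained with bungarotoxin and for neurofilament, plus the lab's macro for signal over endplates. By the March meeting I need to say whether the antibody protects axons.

A quick macro run could declare a protective antibody useless. At this time point, these terminals often fragment while still staining. The fragments probably read as intact, although I can't dismiss a real loss hidden by staining variation, thresholds or our small groups. Shape shows the protection either way. I'll fix my criteria now, select at least 100 endplates per mouse by bungarotoxin alone, and score them blind. Distinct, continuous branches are normal, and fragmented or absent staining is abnormal, however bright. I'll present percentage normal, with each mouse as one replicate.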